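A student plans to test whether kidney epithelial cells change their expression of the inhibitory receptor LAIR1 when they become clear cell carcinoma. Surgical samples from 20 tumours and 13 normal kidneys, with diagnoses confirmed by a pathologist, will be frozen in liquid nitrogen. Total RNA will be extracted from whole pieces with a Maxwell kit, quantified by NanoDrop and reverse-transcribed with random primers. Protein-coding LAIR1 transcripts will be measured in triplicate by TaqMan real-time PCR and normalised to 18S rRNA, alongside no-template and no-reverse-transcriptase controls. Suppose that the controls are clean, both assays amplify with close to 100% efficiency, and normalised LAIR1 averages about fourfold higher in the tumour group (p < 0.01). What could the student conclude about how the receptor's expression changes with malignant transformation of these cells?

Let's start with what goes into the tube. Each piece contains epithelial or cancer cells, but also vessels, stroma and leukocytes. Since all of them contribute 18S, we are measuring LAIR1 per unit of total tissue RNA.

Now, which cells make LAIR1? It is chiefly a leukocyte receptor, abundant on monocytes and macrophages and also present on T cells. Clear cell carcinomas are typically much more heavily infiltrated by these cells than normal kidney is.

Could that give us fourfold? As a rough illustration, if leukocytes supply 3% of the RNA in normal kidney and 12% in tumours, we get the entire difference with no epithelial expression at all. A shift of that size is quite plausible. Clean controls, efficient amplification and a confirmed diagnosis cannot tell us which cells supplied the transcript.

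So we can conclude that LAIR1 mRNA is about fourfold more abundant in tumour tissue, but we cannot say whether transformation changes its expression in epithelial cells. Greater immune infiltration is the likeliest explanation. To answer the original question, we should co-stain sections for LAIR1 with CD45 or CD68 and with PAX8, or measure its RNA in sorted carcinoma cells and normal proximal tubule cells.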